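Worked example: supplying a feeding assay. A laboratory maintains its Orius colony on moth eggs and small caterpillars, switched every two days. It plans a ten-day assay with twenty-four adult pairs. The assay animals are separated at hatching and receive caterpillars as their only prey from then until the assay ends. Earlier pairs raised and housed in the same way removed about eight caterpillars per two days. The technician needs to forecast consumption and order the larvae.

Match the baseline to the feeding history of the animals actually being tested. Here both the baseline pairs and the assay pairs live on caterpillars from hatching, so the recorded rate applies directly.

A prey-only baseline misleads when predators also receive a much richer food. They then appear to bridge short gaps on reserves, and may take only about a third as many poor prey between rich meals. In this laboratory, however, the moth eggs go only to the colony. The assay animals have no rich meals to draw on, and reducing the estimate would understate their needs.

Proceed by ordinary multiplication. Ten days contain five feeding periods, so expected consumption is 8 × 5 = 40 caterpillars per pair, or 960 for all twenty-four pairs. Offer a surplus so that supply never limits feeding, and order the number offered. Fourteen per dish per period requires 1,680 larvae. Four predator-free dishes, used to correct for escapes and background deaths, require another 280. Count survivors and record predator deaths at every change.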